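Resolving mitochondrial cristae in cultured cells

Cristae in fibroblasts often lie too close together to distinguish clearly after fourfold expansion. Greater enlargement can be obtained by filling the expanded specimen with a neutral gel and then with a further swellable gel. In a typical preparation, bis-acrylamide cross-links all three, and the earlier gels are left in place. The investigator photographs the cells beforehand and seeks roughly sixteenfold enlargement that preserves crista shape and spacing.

A gel that has solidified is still chemically reactive. Some of its cross-linker retains a pendant vinyl group, through which a later gel can become covalently attached. Direct recasting therefore tends to produce coupled networks, which are expected to swell less freely than independent ones. Washing leaves pendant groups in place, so they are quenched with radicals as follows.

1. Immerse the expanded first gel in monomer-free water containing 0.2% ammonium persulfate and 0.2% TEMED. Agitate gently for 2.5 hours at 37 °C.
2. Wash in water for 30 minutes at 37 °C and again at room temperature to prevent premature gelation. Label and re-expand if required.
3. Cast the neutral gel, without which the final ionic solution would shrink the specimen by about half.
4. Repeat the quench and washes, since this network also bears vinyl groups.
5. Cast the last swellable gel and expand it in water.

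Evidence for the effect of quenching alone is limited, and high expansion is possible without it. Assess scale, distortion and label survival against an unquenched sister culture. The step probably matters less when earlier cross-links are cleaved.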